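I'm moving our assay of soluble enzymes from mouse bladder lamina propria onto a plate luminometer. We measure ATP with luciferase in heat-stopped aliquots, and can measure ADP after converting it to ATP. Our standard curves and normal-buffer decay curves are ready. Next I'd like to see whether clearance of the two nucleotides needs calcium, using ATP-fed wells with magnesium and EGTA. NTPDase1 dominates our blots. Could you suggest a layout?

Give half the plate ADP as its only substrate. Despite NTPDase1's tolerance for either ion, your chelated mixture may consume ATP faster yet leave ADP untouched. ATP-fed wells alone cannot cleanly attribute the resulting ADP rise.

1. Exchange tissue-free enzyme identically into 1.2 mM magnesium with either 1.8 mM calcium or 5 mM EGTA.
2. Start each substrate at 2 µM, stopping aliquots frequently for ten minutes and occasionally until sixty.
3. Use buffer-matched standards and blanks, since ions affect luciferase.
4. Compare decay between buffers for each substrate. Results vary across labs, so verify both directions.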